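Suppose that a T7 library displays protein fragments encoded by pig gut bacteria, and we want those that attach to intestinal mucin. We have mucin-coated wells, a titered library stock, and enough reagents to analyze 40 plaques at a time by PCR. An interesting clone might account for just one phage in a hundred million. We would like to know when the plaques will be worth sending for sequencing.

The answer follows from what each round does to two populations. Let B count the binder and U the background. Binding, washing, elution and amplification together multiply B by a and U by b. The ratio B/U therefore grows by E = a/b, the net enrichment.

For a binder at fraction f, that ratio is its odds, f/(1−f). If E stays roughly constant, n rounds multiply the odds by Eⁿ, giving

n = log(target odds / starting odds) / log(E).

Sampling sets the target. Each plaque misses the clone with probability 1−f, so N plaques reveal it with probability 1−(1−f)^N. At 10%, 40 plaques will almost always include it, typically about four times.

Carbohydrate binding is often weak, and recombinants may grow slowly, so provisionally take E as 10–15 despite multivalent display. Then n = log(0.11/10⁻⁸)/log(E), or about six to seven. We should plan eight rounds. Stopping at the customary three to preserve diversity leaves roughly one chance in a thousand, or less, of picking our clone.

Because this range for E is thinly supported, measure it. Mix a known binder with insertless phage at several ratios, including 10⁻⁸, and track its odds by plaque PCR.

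The derivation assumes that the clone survives round one, so supply about 3,000 copies per clone and bind overnight at 4°C. Thereafter, use two hours at 37°C. Give six washes with Tween and three without, and alternate 3% BSA with 5% skim milk every two rounds. Release phage with competing sugar for one hour at 37°C, titer a little, amplify the rest, and save each lysate. Sequence inserts whose sizes recur, then establish binding and specificity with purified protein, preferably on a glycan array.

The same algebra shows the limit. A clone with a lower E than its competitors loses ground to them every round, so long selections may leave only a handful of sequences.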